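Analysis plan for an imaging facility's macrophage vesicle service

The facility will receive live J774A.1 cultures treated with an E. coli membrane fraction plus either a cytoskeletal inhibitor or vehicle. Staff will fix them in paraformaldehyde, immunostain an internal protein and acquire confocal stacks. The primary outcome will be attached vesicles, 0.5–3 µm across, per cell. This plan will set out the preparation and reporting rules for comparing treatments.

Most operators would begin with a general immunofluorescence protocol and take the resulting counts as totals. Here, however, fixed vesicles detach at detergent levels as low as 0.01% SDS with 0.004% Triton X-100, and gentler staining still loses many.

**Preparation.** After fixation, staff will permeabilize in PBS with 0.0015% SDS and 0.0006% Triton for 8 minutes at room temperature and wash once, carefully. All subsequent solutions will be detergent-free. Samples will not be shaken, and liquid will never be directed at the cells. One operator will process both treatments together with the same number of washes.

**Quality control.** Internal signal will be judged against isotype and no-detergent controls. Retention will be checked by counting vesicles on the same fixed cells in transmitted light before and after staining.

**Analysis.** For each culture, stained attached vesicles will be divided by the number of cells scored. No assumed loss factor will be applied. Treatments will be compared on vesicles retained after staining, and reports will describe each count as a lower bound.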